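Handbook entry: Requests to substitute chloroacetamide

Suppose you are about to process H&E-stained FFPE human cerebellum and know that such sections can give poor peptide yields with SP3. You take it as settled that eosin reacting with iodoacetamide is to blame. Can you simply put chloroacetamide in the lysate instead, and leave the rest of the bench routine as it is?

Keep the iodoacetamide, and move reduction and alkylation to after the bead washes. Eosin is probably responsible, but its reaction with iodoacetamide is only one possible explanation. Stained protein might instead bind to the beads or digest off them poorly in the usual order, in which case a swap could leave you still losing up to 80%.

1. Bind the SDS/Tris extract to the beads in acetonitrile and wash. Starting here restores roughly unstained yields under either explanation.
2. Add digestion buffer with 10 mM DTT for 45 minutes at 50 °C, then give 20 mM iodoacetamide 45 minutes at 22 °C in the dark. These ordinary lysate conditions are a sensible starting point on beads.
3. Digest with trypsin and quantify the peptides, since identification counts at matched loads do not expose poor recovery.
4. Try any other alkylating agent on spare stained and unstained sections in both orders, because its yield needs checking separately.

Prepare the cerebellum samples by steps 1 to 3.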